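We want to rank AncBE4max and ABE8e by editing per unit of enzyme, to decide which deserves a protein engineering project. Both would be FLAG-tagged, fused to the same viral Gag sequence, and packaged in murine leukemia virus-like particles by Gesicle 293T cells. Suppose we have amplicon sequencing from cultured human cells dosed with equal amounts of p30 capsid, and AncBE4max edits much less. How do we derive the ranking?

Let P be the p30 dose, c the editor per p30, and k the editing per unit of editor applied. Well below saturation, editing is approximately E = kcP, so k = E/(cP).

Equal P therefore ranks only kc. Native Gag coding can limit editor supply, so c may differ between cargoes. Measure it as FLAG ELISA divided by p30 ELISA. Even k still includes release, guide and repair effects.

If AncBE4max has low c, human-codon-optimize its fusion's Gag and retest beside the native version before choosing an enzyme to engineer.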